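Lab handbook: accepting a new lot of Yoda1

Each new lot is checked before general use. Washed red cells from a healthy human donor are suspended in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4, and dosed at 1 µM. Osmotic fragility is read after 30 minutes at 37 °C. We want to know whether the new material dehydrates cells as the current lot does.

Yoda1 at this dose needs about 6 hours to cause detectable dehydration when cells are in RPMI/Albumax, probably because that medium is low in calcium. This check uses saline with 2 mM calcium, so the usual 30-minute reading is appropriate.

1. Prepare new-lot, current-lot and vehicle tubes from one suspension, so that donor differences cannot affect the comparison.
2. Incubate all three for 30 minutes, which is long enough for water loss in this buffer.
3. Transfer 10 µL portions into 250 µL of each hypotonic saline dilution and leave for 5 minutes. Equal exposure keeps the curves comparable.
4. Spin down the intact cells and read the supernatants at 415 nm, because released hemoglobin measures lysis.
5. Fit a four-parameter sigmoid to each series and subtract the vehicle midpoint from each treated midpoint. Dehydrated cells tolerate lower tonicity, so active drug gives a negative value.
6. Accept the lot if both drugs give similar negative shifts. If only the new one fails, suspect that stock. If both fail, check the buffer, dilutions and assay, since the incubation was long enough.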